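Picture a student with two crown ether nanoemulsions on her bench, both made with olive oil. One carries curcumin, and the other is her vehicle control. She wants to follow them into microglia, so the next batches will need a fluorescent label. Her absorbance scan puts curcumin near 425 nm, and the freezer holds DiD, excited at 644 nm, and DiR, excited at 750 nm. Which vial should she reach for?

She should try DiR first, and confirm it in emulsions made identically with and without curcumin. At matching dilutions, she subtracts the blank from both readings and divides loaded by drug-free. She wants 1, within batch variation. Why bother, when both dyes are so far from 425 nm? That distance excludes only direct absorption and resonance energy transfer, and these molecules are packed into the same thin oil layer. There, curcumin dims DiD while leaving DiR essentially alone, so DiD could falsely suggest poorer uptake. The evidence covers few formulations, which is why she checks her own.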